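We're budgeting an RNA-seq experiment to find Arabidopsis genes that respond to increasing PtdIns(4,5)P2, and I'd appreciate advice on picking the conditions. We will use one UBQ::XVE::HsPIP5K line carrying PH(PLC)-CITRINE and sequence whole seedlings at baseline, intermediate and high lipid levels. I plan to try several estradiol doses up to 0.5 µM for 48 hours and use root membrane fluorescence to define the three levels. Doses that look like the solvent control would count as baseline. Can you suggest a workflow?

Define the three levels from measured lipids before you pay for libraries. At your top dose, PH(PLC)-CITRINE remains cytosolic in the roots of HsPIP5K plants even though the seedlings have shifted massively from PtdInsP to PtdInsP2. You could therefore classify strongly induced material as baseline. Genes that really respond to the lipid change would then be obscured, or be attributed to estradiol itself.

First, run your dose series alongside a solvent control, holding the exposure at 48 hours. The conversion increases with time as well as dose, so the pilot and the sequencing harvest must follow the same schedule. Use three replicates per condition, each made up of three seedlings that are six days old.

Second, label each replicate with 10 µCi of ³²P-orthophosphate for about 20 hours, timed to finish when you would harvest for RNA. Extract the lipids and separate them by thin-layer chromatography.

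Third, quantify PtdInsP and PtdInsP2 by phosphorimaging and plot both against dose. Use mock as baseline, and look for one dose giving a partial shift and another giving a large shift. If all the doses give similarly large responses, extend the series downward.

Fourth, grow unlabeled seedlings for RNA under matching conditions. Include plants without the kinase construct at the chosen doses so that you can recognize responses to estradiol alone.

You can illustrate kinase activity with PH(FAPP1)-CITRINE, a PtdIns4P sensor that loses its plasma membrane localization under the top treatment. Treat that as qualitative support, and leave the definition of your levels to the lipid numbers. In the paper, describe the genes as associated with the seedling lipid shift, since PtdInsP falls as PtdInsP2 rises and the extracts do not locate either change.

Send the mock, partial-shift and large-shift conditions for sequencing, as identified on the chromatography plates, together with their estradiol controls.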